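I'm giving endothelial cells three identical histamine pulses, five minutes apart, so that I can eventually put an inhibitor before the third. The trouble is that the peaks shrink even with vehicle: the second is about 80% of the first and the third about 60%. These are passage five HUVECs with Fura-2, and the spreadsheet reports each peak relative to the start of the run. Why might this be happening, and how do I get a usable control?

This is probably ordinary H1 receptor desensitisation plus incomplete store refilling. First, though, recalculate each peak from the baseline just before it, since downward drift would exaggerate the decline. The ratio can drift because the 340 and 380 signals fade unequally. If it slopes before any histamine, fit an exponential to that stretch alone, as calcium may stay raised after pulses, and divide out the extrapolated trend. Check that this flattens a buffer-only run.

If the decline persists, use a submaximal dose, around 1 to 3 µM for 20 to 30 seconds, with ten minute washes in calcium-containing buffer. To separate the causes, replace the third pulse with ATP. A response as large as in fresh cells points to histamine receptor desensitisation, while a reduced one suggests depleted stores or general rundown.

You don't need equal peaks for a usable control. Compare the ratio of third to second peak, currently about 0.75, between inhibitor and vehicle coverslips run on the same day with identical timing. If that ratio is erratic, use one pulse per coverslip.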